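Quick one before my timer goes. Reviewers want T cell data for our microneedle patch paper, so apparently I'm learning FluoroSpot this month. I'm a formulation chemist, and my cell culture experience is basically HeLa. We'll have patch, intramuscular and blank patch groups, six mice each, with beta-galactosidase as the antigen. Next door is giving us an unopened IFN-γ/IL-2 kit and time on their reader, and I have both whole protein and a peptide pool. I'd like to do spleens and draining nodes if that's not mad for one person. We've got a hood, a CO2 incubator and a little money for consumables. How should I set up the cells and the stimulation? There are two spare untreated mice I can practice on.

Use fresh cells and the peptide pool, which recalls both CD4 and CD8 responses. Whole protein mainly shows CD4 responses, so it's optional. Both tissues are manageable at six mice a day, two per group, ideally staggering immunizations to harvest 7 to 14 days after boosting.

- Make RPMI with 10% heat-inactivated FBS, glutamine, antibiotics and 50 µM 2-mercaptoethanol.
- Mash tissues through 70 µm strainers, pooling each mouse's draining nodes. Lyse red cells in spleens only, wash and count live cells. They're much smaller than HeLa and don't attach.
- Prepare plates as the kit directs, including anti-CD28 if supplied. Plate 250,000 cells per well in 200 µL final volume.
- Run triplicates with peptides (1 to 2 µg/mL each, DMSO below 0.5%) and matched DMSO alone, plus one ConA well (2 µg/mL, 50,000 cells). For scarce node cells, use duplicates at 100,000.
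- Incubate for 18 to 24 hours without moving the plates, since movement smears spots.

That needs three plates plus one for practice, so check your kit size. Use the spare mice on separate days, with someone showing you the nodes draining each site. Expect spots with ConA and almost none with peptide. If ConA is blank, check viability first, aiming above 80%.

Freeze spare splenocytes, since immunized mice occasionally respond to something in serum or even serum-free kit medium. If one group has high IFN-γ counts without peptide, rerun those cells overnight in both your original medium and RPMI without serum, with and without peptide.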